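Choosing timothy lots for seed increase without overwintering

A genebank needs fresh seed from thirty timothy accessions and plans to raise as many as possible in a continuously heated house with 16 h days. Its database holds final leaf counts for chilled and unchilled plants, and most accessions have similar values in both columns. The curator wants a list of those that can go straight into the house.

Matching counts arise readily in timothy because cold can transform heading while barely altering leaf number. Even plants that never flower may make few leaves, possibly because growth stalls or shifts into side tillers. A list drawn from these columns could therefore include lots that yield no seed.

Remedy: Treat their requirements as unknown. Chill vegetative plants, including northern and southern standards, for 0, 2, 10, 12 and 15 weeks at 4–6 °C in short days. Transfer them together to 15–20 °C at 16 h, and log heading dates and non-heading plants for about 100 days. Find the generative share of main and side tillers separately, dissecting uncertain shoots, since jointed stems can have vegetative tips.

Skip chilling where unchilled plants head as promptly and fully as chilled ones. Otherwise, chill until further weeks bring no gain. The list applies only at 16 h, as northern lots may flower without cold at 20 h. Supporting evidence is sparse, so verify the standards and run the test twice before committing scarce seed.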